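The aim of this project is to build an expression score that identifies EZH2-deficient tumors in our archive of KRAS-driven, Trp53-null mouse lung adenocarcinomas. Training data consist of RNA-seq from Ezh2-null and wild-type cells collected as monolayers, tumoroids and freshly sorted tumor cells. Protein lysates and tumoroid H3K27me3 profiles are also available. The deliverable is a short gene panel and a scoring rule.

Panel selection will determine whether the score works. Hox genes respond to deletion in monolayers but remain silent in tumoroids and tumors, and null tumoroids retain H3K27me3 at their promoters. A panel of classic Polycomb targets could therefore label deficient tumors as wild type.

1. We will verify training labels by EZH2 protein and global H3K27me3.
2. Genotype effects will be estimated separately in each system, since pooling can cancel opposite responses.
3. Hox counts will be examined before filtering. Genes silent in both genotypes will be recorded as unexpressed and excluded.
4. Panel genes must rise in both tumoroids and sorted cells (log fold change above 0.5, FDR below 0.05) and have an H3K27me3 peak that disappears or falls at least twofold. We anticipate lineage genes such as Foxp2.
5. The score will be the mean standardized log expression of these genes, evaluated on held-out tumors of known genotype.

Because the rationale rests on one mouse model, other tissues and inhibitor-treated samples will need separate validation.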